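When does a label become part of the experiment? Chemists put different dyes on two peptides to watch them assemble into mixed fibres. Reverse which peptide gets which dye, and the apparent mixing can change. The dyes probably alter the attractions and repulsions that hold the fibre together.

Clock biologists, meanwhile, fuse a light-emitting enzyme to the protein PER2. Mouse brain slices carrying it keep nearly ordinary time. But supply extra CRY1, its partner, and their rhythm lengthens less than with native PER2, possibly because of the fusion. In each field, the label's influence can stay hidden until you change the combination.

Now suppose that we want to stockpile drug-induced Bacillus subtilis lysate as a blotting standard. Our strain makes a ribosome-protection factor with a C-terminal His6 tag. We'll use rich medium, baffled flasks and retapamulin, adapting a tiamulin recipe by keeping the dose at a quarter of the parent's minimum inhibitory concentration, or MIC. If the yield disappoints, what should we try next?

We too have changed the combination around a labelled molecule. His6 is our dye or luciferase, tiamulin is the undisturbed clock, and retapamulin is the revealing challenge. The analogies can't supply the size of the effect. You have to know that this tag can leave tiamulin resistance whole and reduce retapamulin resistance eightfold, possibly through its contact with the ribosome. Our dose could already stop growth, and adding more inducer would waste another batch.

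The chemists can turn to unlabelled samples, but our standard needs its tag. So measure MICs for parent, tagged strain and knockout on every drug you might use. If the tagged strain comfortably exceeds the knockout, keep it. Then titrate downward from its own MIC, follow both growth and band strength, and prepare the stock at the dose that induces best in growing cells.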